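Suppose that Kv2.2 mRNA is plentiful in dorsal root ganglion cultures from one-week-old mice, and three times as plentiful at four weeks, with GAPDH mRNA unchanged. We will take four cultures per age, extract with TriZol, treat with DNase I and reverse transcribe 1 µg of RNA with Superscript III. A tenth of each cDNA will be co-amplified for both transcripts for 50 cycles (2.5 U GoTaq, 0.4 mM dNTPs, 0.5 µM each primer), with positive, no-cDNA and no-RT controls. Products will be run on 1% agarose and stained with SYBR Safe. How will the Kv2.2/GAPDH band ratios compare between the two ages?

Band ratios report starting amounts reliably only while amplification is exponential, so the first question is how long that lasts. Each reaction receives cDNA from 100 ng of RNA, containing very roughly 10⁶ to 10⁷ GAPDH copies and 10⁴ to 10⁵ copies of a plentiful channel transcript. Assuming 50 µL, each primer supplies 1.5 × 10¹³ molecules, and the dNTPs could make several times that many short amplicons. Limited polymerase and product reannealing usually slow amplification earlier, at around 10¹² copies.

With near doubling, GAPDH reaches that level in roughly 17 to 20 cycles and Kv2.2 in 23 to 27. Poorer efficiency adds several cycles, but still leaves both far short of 50. A threefold difference is a head start of only 1.6 cycles, with about twenty remaining for the younger samples to catch up.

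Co-amplification could preserve some difference if both products stopped together when shared reagents failed. However, each has its own primers and reanneals independently, so GAPDH tends to stall while Kv2.2 continues. Competition may weaken the Kv2.2 band, but cannot be trusted to preserve proportionality. None of the planned controls tests this.

The ratios will most likely look similar at both ages, with any increase at four weeks falling well short of threefold. Measuring the real change calls for efficiency-validated qPCR, or separate reactions stopped in their exponential ranges, roughly 16 to 20 cycles for GAPDH and 22 to 28 for Kv2.2, confirmed with a cDNA dilution series.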